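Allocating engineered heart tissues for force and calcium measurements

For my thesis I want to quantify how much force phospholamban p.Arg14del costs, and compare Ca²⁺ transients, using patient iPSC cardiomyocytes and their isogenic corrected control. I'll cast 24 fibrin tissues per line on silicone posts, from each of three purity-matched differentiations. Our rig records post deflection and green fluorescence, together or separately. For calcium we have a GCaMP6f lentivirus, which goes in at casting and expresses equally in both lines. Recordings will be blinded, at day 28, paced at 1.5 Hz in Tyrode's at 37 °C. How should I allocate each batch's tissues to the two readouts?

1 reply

Since your rig reads both signals together, it is tempting to transduce everything and get 24 paired measurements per line. That works provided a tissue that has made GCaMP6f for four weeks pulls as hard as one that hasn't.

Some worries about the reporter are manageable. Bleaching and phototoxicity should be slight during brief endpoint recordings. Motion affects a single-wavelength signal, but a region that encloses the tissue throughout the beat limits the error, especially for kinetics. Lentiviral expression can fade over a month, but yours is equal between lines, and you can compare transient timing without relying on absolute brightness.

The sensor's own activity is harder to dismiss. GCaMP binds calcium through calmodulin, so it adds a buffer to every beat while the tissues are maturing and adapting to their load. That, along with transduction itself, could change force by day 28. Equal expression doesn't guarantee that the effect cancels, because phospholamban regulates SERCA, and a line with altered calcium cycling may tolerate the same burden differently. The deficit could shrink or grow, and with every tissue transduced you would never know. Recording force with the excitation light off wouldn't help, since the buffer is still there.

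Splitting costs you tissues per readout, but less precision than you might expect. With three differentiations, variation between batches will probably dominate your uncertainty, so averaging 24 tissues instead of 12 within each buys fairly little.

I would therefore divide each line's cell mix at casting, in every batch, into 12 tissues without virus and 12 with GCaMP6f. Take your thesis force figure from the untransduced set and your calcium comparison from the transduced set. Record deflection in the latter too, which costs nothing and shows whether the transients come from tissues with a similar deficit. Distortion that differs by genotype is only a risk, but I'm fairly confident it justifies the split when the size of the deficit is your main result.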